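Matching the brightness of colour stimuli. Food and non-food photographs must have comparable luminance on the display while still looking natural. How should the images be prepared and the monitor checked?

Measure the monitor first, then match the images on predicted luminance while preserving their colour. Matching the means, with contrast roughly balanced between categories, looks much more natural than forcing identical histograms.

1. Warm the monitor up for 30 minutes and disable automatic brightness, dynamic contrast, HDR and night mode. Use a colorimeter to calibrate it to sRGB, with a D65 white at about 100 to 120 cd/m², then lock the settings.
2. Under your testing lighting, measure red, green, blue and grey at about 17 levels each. Display these through your experiment software, which may ignore colour profiles.
3. Choose photographs with similar lighting, and place the objects at similar sizes on one grey background. Pairing similar colours, such as a tomato and a red ball, minimises editing. The Food-pics database covers both categories.
4. Convert to linear RGB and calculate luminance from your measurements. For an sRGB display, Y = 0.2126R + 0.7152G + 0.0722B. Average over the object alone, since the background can hide differences.
5. Multiply all three linear channels by the same factor to reach the target, starting with the set's median luminance. If more than about 1% of object pixels clip, lower the target or replace the photograph. Convert back to display values, save as PNG and recalculate from the saved files.
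6. Check about ten images per category on screen, using a photometer that covers the same image area each time. Aim for images within about 5% of target and category means within 2%.

Have a few people rate naturalness and appetising appearance, because darkened rice or brightened chocolate quickly looks wrong. If a single target spoils them, match within food and non-food pairs instead.

The SHINE_color toolbox is useful if you also need matched histograms or spatial frequencies, as for early visual ERPs. For pupillometry, add scrambled versions as controls, since colour affects the pupil even at equal luminance.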